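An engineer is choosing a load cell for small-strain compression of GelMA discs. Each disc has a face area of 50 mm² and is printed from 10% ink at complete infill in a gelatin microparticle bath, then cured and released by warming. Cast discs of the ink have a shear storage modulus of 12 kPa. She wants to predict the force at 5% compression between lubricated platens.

The natural first move is to insert the cast modulus into F ≈ 3G′Aε, where A is area and ε is strain, giving 90 mN. However, force passes only through connected gel, and melted bath particles probably leave pores throughout it, even at complete infill. Modest porosity corrections miss most of the softening factor. Substituting G′(print) ≈ G′(cast)/(15 to 20) gives 0.6 to 0.8 kPa, so F is roughly 5 mN, possibly less. This order-of-magnitude estimate has limited support, so she should verify it by compressing printed and cast discs under matched conditions.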